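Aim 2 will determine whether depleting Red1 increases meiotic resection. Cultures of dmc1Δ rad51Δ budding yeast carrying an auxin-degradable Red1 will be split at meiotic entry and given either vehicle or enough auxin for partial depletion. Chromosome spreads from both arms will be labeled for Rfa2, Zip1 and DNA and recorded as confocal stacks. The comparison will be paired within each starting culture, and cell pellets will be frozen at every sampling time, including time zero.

The conventional endpoint would be Rfa2 summed through each stack. We will not rely on it, because lowering Red1 favors large RPA clumps in DAPI-poor space. Their presence in resection-defective rad50S cells means that auxin could raise the sum without lengthening any tract. Optical sectioning does not prevent this.

The primary endpoint will instead come from hotspot Southern blots of the pellets: the proportion of lane signal in bands above the parental fragment, less its starting value. Breaks will be quantified separately.

Imaging will be supportive, since clump exclusion is not an established resection assay. A rad50S derivative will receive both treatments and supply the size and DAPI thresholds defining clumps. A blinded analyst will record clump prevalence in at least 100 Zip1-positive nuclei per arm, collected before spindle separation. All these nuclei will be retained. Chromosomal signal will equal intensity within an unfilled, clump-excluding DAPI mask, minus retained voxels times background per voxel. We will interpret it only if rad50S approaches baseline and the treatment effect tolerates threshold changes.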